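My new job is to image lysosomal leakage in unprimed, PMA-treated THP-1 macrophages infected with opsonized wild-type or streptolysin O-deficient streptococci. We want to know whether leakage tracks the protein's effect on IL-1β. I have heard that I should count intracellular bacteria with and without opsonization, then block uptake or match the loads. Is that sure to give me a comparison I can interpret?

Can equal MOI give unequal loads here? Yes. These cells ingest substantially more of one such mutant, although it elicits less IL-1β. Can opsonization hide that deficit? Yes, and it raises the mutant's uptake too. Will counting reveal a load difference in my strains? Yes, so I will stain bacteria in different colours before and after permeabilization, and plate early and late lysates to follow survival.

I cannot count on matched loads restoring the deficit. Compensation by extra bacteria is only a hypothesis, and serum might act on signalling or on the streptococci. If titrating the inocula brings the deficit back, that favours masking, though extracellular exposure will then differ. With cytochalasin D, verified to block entry of both strains, lower release than with vehicle would make uptake a plausible contributor. Unchanged release would give me no grounds to credit it.

Leakage needs its own measurement under these controls. I will image both strains with and without serum, collect IL-1β alongside, and add load-matched wells wherever the counts differ.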